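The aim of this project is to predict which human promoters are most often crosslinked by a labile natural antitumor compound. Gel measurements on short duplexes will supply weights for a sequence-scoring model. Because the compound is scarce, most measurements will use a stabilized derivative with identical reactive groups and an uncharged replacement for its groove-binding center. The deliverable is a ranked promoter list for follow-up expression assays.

Promoter scoring will begin only after the derivative qualifies as a surrogate. The replaced center may both stabilize binding at native sites and exclude others. Its loss could invert the preference, and rescaling for lower potency would then leave the wrong promoters at the top.

We will reserve parent compound for a shared panel of single-site duplexes, including sites it rejects. The panel will carry single and double substitutions at central, reacting and flanking positions. Buffer and pH will be matched where possible, and each agent's exposure will be subsaturating on its own best substrate.

The response will be crosslinked intensity divided by crosslinked plus uncrosslinked intensity, ranked separately for each agent. Depurination and piperidine cleavage will locate reacting bases, and intact mass will check adduct composition.

Derivative data will enter the model only if rankings and reaction sites agree across accepted and rejected sites. Otherwise, weights will come from the parent alone. Support for such inversions is limited, so we will test for one without presuming it.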